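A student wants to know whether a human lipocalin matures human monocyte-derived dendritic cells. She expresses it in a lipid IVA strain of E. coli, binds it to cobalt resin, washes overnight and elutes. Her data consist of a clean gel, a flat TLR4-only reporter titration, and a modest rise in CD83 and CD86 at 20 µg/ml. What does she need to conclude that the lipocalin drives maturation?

A maturation signal arises from everything in the tube that the cells can sense. Here that means the lipocalin, lipid IVA and other bacterial molecules. Lipid IVA does not trigger human TLR4, but dendritic cells also carry TLR2, which detects lipoproteins in amounts invisible on a gel. A flat TLR4 titration therefore leaves the source of the signal open.

Polymyxin B binds lipid A structures. If lipoproteins associate with lipid IVA, capturing the inactive lipid should also remove active contaminants. This explanation is unproven, but the resin can strongly reduce the activity, so it belongs in the workflow.

Detection imposes a second requirement. CD14 probably amplifies responses to these contaminants, so cells with little of it can look quiet while remaining very sensitive to synthetic lipopeptide. The check thus needs CD14-rich cells. Lastly, losing protein also lowers the signal, so concentrations must be matched. The procedure follows.

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4. Adjust to 1 mg/ml and set aside an untreated aliquot.
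2. Give polymyxin B resin two washes in endotoxin-free PBS, allowing 200 µl per milligram of protein.
3. Combine and mix continuously for 8 hours at room temperature. The conditions rest on little evidence, so test stability and recovery on a small scale first.
4. Remove the resin, sterile-filter, measure the protein again and freeze aliquots.
5. Apply matched dilutions of both samples, spanning 20 µg/ml, to THP-1 NF-κB fluorescent reporters with added TLR4, MD2 and CD14. Use 50,000 cells in 100 µl, with buffer, ultrapure LPS and synthetic lipopeptide controls.
6. Read fluorescence in viable cells after 24 hours. If the working dose exceeds buffer, use fresh resin or move to mammalian expression.
7. Since reduction does not guarantee removal, repeat the dendritic cell assay alongside an identically processed empty-vector preparation, or confirm the effect with mammalian-made lipocalin.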